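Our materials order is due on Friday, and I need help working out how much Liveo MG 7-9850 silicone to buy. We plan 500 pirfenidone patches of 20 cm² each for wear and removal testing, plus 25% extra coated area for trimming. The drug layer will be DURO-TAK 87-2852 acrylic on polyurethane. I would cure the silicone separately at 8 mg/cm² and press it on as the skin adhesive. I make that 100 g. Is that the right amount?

Change the build before you order, so that a heavier coat of silicone goes on as a liquid and cures on the acrylic. Your arithmetic is right, but this silicone, pressed ready-made onto this pirfenidone matrix, remains behind at removal. Even liquid coats detach at 10 mg/cm² or less with the cure below.

Budget for 20 mg/cm², which releases pirfenidone much as 10 does. Your 12,500 cm² then needs 250 g, or 125 g of each part. Plan the work like this:

1. Spread a uniform drug layer on polyurethane supported by paper. Give it an hour at 80 °C in a solvent-safe oven, targeting residual solvent below 1%, and let it cool.
2. Combine the silicone parts 1:1 and degas. Mix only what you can knife-coat within 30 minutes.
3. Coat the acrylic, setting the knife by weighing discs. A coated 5 cm² disc should weigh 100 mg more than an uncoated one.
4. Heat the coated sheet at 80 °C for 20 minutes.
5. Cover it with a low-density polyethylene release liner, using a roller, and cut the patches.

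Run one small matrix sheet ahead of production. Use it for pressed and liquid-coated strips, each at roughly 10 and 20 mg/cm², and look for residue after peeling them off a glove. Start production when the heavy liquid coat leaves none.

If that coat smears, cure an equally thick layer of the same mix on inert film. If it cures badly there too, fix your mixing or heating. If it cures well, suspect the matrix and try drying it longer, repeating the glove test to see whether that has helped.

Allow about 50 g for these strips and for setting the knife. Order 300 g in total, as 150 g of each part.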